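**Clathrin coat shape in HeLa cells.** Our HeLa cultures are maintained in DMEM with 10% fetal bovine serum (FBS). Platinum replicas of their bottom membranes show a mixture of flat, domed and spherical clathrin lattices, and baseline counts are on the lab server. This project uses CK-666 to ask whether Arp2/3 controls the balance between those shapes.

Reduce FBS to 0.1% before and during treatment. In 2–10% serum, CK-666 leaves extensive branched actin, making Arp2/3 seem less important than it is.

1. Culture attached cells in DMEM with 0.1% FBS for about 18 hours to limit serum's influence.
2. Apply 200 µM CK-666 for 4 hours at 37°C in L-15 with 0.1% FBS. Omit added CO₂, since L-15 is buffered for air.
3. Include an identically starved vehicle group and a 10% FBS group. Starvation alone enlarges flat lattices, so the starved group is your baseline.
4. Unroof promptly in ice-cold buffer with 2 µM phalloidin and fix in 2% glutaraldehyde. Branches regrow within 30 seconds in warm, drug-free complete medium.
5. Record the fraction of lattices contacting branched actin in each group before classifying shapes. Controls should keep their networks and most treated lattices should have none, or a negative result is uninformative.

These working conditions rest on qualitative evidence, so never skip step 5. If cells lift off, drop step 1 and try 100 µM in step 2.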